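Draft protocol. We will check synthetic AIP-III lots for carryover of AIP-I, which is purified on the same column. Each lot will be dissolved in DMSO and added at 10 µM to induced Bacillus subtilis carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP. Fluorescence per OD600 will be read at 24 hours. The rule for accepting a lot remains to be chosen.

Comments. This assay relies on a transplanted receptor to tell contaminant from product. Away from its native cell, a receptor may respond positively to both, even if one normally inhibits it. A rule that blames any rise on AIP-I would then reject clean lots.

Indeed, AIP-III itself activates this receiver to about 70% of the cognate response, although it inhibits natively. Why is unknown. With basal AgrA activity limiting the window to as little as twofold, there is little room left to see contamination.

1. Run vehicle, saturating AIP-I and independently verified AIP-III on each plate.
2. Compare each lot's dilution curve with that of the verified AIP-III, without requiring it to match vehicle.
3. Accept or reject lots by LC–MS against an AIP-I standard.
4. Confirm inhibitory activity in a group-I S. aureus reporter.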